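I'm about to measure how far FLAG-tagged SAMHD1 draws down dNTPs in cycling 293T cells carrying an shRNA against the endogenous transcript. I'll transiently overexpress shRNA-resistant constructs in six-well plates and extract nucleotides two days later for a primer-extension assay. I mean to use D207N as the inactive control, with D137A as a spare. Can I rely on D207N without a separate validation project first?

Yes, you can. In the system you describe, D207N does not reduce dNTPs, and it is the right hydrolase-dead control. The ordinary controls in your experiment will show whether each run has worked.

The spare is not interchangeable with it. Whatever its reported defects in the test tube, overexpressed D137A leaves these cells with less dNTP than vector does, though more than wild type. Using it as your baseline would shrink the apparent effect of SAMHD1. The picture for D137A is mixed across labs, so give it a well and see for yourself.

Plate vector, wild type, D207N and D137A in each of three independent experiments. Take dATP and a SAMHD1 blot from every 48-hour sample. A usable run has reduced dATP with wild type and equal levels with D207N and vector. If D137A brings dATP down, label that plasmid as depleting. If it sits at vector level despite wild-type-like expression, you need not expect depletion in your setup.

Go ahead with D207N as the baseline.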